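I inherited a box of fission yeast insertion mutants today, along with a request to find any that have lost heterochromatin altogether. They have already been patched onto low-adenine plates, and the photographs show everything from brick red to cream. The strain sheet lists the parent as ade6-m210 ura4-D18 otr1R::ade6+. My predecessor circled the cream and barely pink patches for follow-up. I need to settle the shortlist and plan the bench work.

The color of a fully desilenced reporter strain depends on which allele sits at the native ade6 locus. With ade6-DN/N it is clearly pink, and circling the lightest patches would skip the canonical mutants. The sheet says ade6-m210, though, and with that allele clr4∆ is close to white. The circles are where I would put them, so I will keep that shortlist.

First I will streak the circled strains with the parent and an m210 version of clr4∆, and give them four days at 30 °C. The evidence on color is qualitative and labs do not all agree, so I want to see that control turn pale on our own agar. Anything reproducibly faint pink to cream stays in.

Next I will look at growth on rich plates, including at a raised temperature. Very slow or heat-sensitive strains go to the back, since they could be chaperone mutants, which I cannot reliably spot by shade here. I won't use strength of growth without adenine as a ranking, as those mutants can beat clr4∆ at it.

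Then I will prepare RNA. I want evidence that the reporter is on, because an insertion that blocks pigment production could also give cream. My assay will have to tell reporter RNA from the m210 message. From the same samples I will measure tlh, which should climb sharply if heterochromatin is gone generally and remain low if only RNAi has failed.

Last comes H3K9me2 ChIP on native dg and tlh, with act1 as the reference. The reporter would lose the mark in either class, so it cannot decide the matter. If roughly a third to a half remains at dg and tlh is intact, I will file the strain as RNAi-like. Those at background in both places are the ones I will hand back.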